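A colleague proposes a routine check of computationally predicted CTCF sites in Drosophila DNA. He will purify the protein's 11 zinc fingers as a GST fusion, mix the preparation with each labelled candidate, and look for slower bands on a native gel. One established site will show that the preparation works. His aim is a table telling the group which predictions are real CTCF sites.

The table's negative entries would be unreliable with this construct. Within the Bithorax complex, GST-fused fingers leave some sites unshifted that the same mass of full-length fly CTCF fusion binds. They bind other sites there, so his established site could look perfect while true binders are being rejected. Whether this extends beyond that complex is not known, and he should plan for the possibility wherever his candidates lie. I recommend the following revision.

1. Express full-length GST-CTCF in bacteria. The product is active, and this substitution matters more than anything else in the review.
2. Prepare radiolabelled candidate probes between 150 and 250 bp long. Retain the established site, and add two negative controls, an unrelated probe and GST by itself.
3. Combine each probe with protein, initially 0.2 μg, in PBS (pH 7.4) supplemented with 5 mM MgCl2, 1 mM ZnCl2, 1 mM DTT, 0.1% NP-40, 10% glycerol and 200 ng/μl poly(dI-dC). Allow 15 minutes at room temperature.
4. Separate the products on 3.5% native polyacrylamide in TAE, using 12 V/cm for 3 hours at 4 °C.
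5. Accept a gel only when the positive control shifts and the negative controls do not. Enter shifted candidates as binding in vitro and the others as not binding in these conditions.
6. If any probes have meanwhile failed with the fingers, mark them as pending and put them through the same procedure.
7. Use chromatin immunoprecipitation to decide whether CTCF occupies a site in cells. It supports the majority of Bithorax sites that shift, but others are barely enriched or not enriched at all.

He should go ahead with the full-length fusion and give the table two columns, one for binding in vitro and one for cellular occupancy.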